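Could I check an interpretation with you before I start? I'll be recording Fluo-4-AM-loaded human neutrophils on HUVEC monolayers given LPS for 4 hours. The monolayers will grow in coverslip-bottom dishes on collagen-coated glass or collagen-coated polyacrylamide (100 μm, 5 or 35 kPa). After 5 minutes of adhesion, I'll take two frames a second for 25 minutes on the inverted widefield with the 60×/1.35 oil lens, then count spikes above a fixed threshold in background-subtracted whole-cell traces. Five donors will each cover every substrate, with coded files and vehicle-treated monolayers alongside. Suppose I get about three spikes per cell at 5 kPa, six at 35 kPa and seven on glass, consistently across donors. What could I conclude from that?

Fluo-4 brightens as cytosolic calcium rises, so counts above a fixed threshold depend partly on how much light you collect. Focusing an oil lens through 100 μm of gel adds blur, which makes me wonder about missed spikes. But whole-cell traces tolerate blur fairly well, and both gels have nearly the same optical path, so that is very unlikely to turn six spikes into three.

You could conclude that neutrophils spike about twice as often on LPS-treated endothelium grown at 35 kPa as at 5 kPa. Glass looks similar to the stiff gel, though it differs in more than stiffness. Your vehicle dishes will show whether the effect depends on LPS.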